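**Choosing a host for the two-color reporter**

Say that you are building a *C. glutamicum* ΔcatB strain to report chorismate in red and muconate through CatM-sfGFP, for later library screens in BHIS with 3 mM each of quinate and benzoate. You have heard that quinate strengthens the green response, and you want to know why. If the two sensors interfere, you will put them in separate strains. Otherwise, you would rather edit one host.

The cause is unknown, with regulatory crosstalk and a metabolic benefit both still only possibilities. However, the effect needs qsuB and persists without the chorismate sensor, which is enough to decide in favor of editing one host.

1. **Keep both sensors together.** A green-only strain would still show the enhancement.
2. **Delete qsuB.** At your doses, this abolishes the effect while leaving the benzoate-only response much the same. Cutting back the quinate is no substitute, since 0.1 mM suffices. Nor is subtracting a quinate-only well, which should show just green background.
3. **Recalibrate the red channel.** The deletion makes the chorismate sensor respond more to quinate, so the parent's curve will be wrong. Use 0, 0.1, 1, 3 and 10 mM.
4. **Include mixed wells in that calibration.** Separate feeds cannot reveal interactions. From replicate red readings, calculate E = (F_both − F_benzoate)/(F_quinate − F_none). Use quinate-only standards if benzoate alone gives background and E is 1 within scatter. Otherwise, first try adding benzoate to them.
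5. **Bank the ΔcatB ΔqsuB reporter with its new curves.** Every screen can then start from the same calibrated host.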